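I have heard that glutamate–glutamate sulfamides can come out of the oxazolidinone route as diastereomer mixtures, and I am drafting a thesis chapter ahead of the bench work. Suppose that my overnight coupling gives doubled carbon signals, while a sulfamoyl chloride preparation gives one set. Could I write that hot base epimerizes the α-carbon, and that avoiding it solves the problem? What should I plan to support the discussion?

Those observations would not establish either claim. The routes differ in reagent and leaving group as well as exposure to hot base, and a mixture could also come from partly racemic ester, oxazolidinone preparation or deprotection.

First identify the second species. Spike in a reference made with one D-glutamate partner, confirm that your method resolves it, and examine crude and purified products from both routes. Next, run the routes side by side from the same enantiopure ester, which will settle whether the route makes the difference. Finally, measure the ratio early and late in the heating and after deprotection. A rise identifies the responsible step, and a flat ratio sends you further back.

With only the spike confirmed, you could write: "The oxazolidinone route gave a diastereomer mixture, possibly through epimerization during prolonged heating with base. The sulfamoyl chloride route gave one set of carbon signals after purification."

Blame the heating step only if the epimer fraction climbs during it. For your own supply, try the complete chloride procedure, with base-free activation, brief mild coupling and room-temperature hydrolysis, and measure its ratio.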